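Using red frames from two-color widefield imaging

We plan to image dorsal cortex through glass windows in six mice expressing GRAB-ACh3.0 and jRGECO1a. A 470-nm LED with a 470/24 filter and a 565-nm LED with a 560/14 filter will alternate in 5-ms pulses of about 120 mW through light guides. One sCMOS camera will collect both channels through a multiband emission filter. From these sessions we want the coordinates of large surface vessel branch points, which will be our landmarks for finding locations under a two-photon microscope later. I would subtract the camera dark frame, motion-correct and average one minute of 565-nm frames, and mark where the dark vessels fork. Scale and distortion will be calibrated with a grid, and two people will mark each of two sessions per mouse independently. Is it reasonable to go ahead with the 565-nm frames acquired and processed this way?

Although jRGECO1a is your red channel, its excitation light is yellow-green, and hemoglobin absorbs strongly in your 560/14 band. Light at that wavelength falls to about a third after roughly 50 µm of blood. A surface vessel 50 to 100 µm wide therefore blocks much of the excitation headed for the tissue below, and should look clearly dark even though the red emission passes through blood fairly easily.

There should be plenty of signal. Assuming 10 to 20 frames per second per channel, one minute gives you 600 to 1,200 frames, cutting random noise by around 25 to 35 times. At those rates, each LED averages only 6 to 12 mW spread across the window, so the 120 mW pulses should not cause meaningful heating.

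Calcium activity and blood volume changes usually shift widefield brightness by a few percent to perhaps ten, and largely average out, whereas large vessels should give steady contrast of tens of percent. Blue light can photoswitch jRGECO1a, and the multiband filter passes both emission colors, but neither moves a vessel. The LEDs alternate, and the green sensor is barely excited at 560 nm anyway. Dilation changes vessel width while leaving the centerlines at a fork nearly where they were.

For finding a location again, an error of a few tens of microns is small within a two-photon field several hundred microns across. Your grid covers scale and distortion, and two people marking two sessions will show how repeatable the coordinates are.

Yes, I am confident this is a reasonable way to get those landmarks. Go ahead as you have described.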